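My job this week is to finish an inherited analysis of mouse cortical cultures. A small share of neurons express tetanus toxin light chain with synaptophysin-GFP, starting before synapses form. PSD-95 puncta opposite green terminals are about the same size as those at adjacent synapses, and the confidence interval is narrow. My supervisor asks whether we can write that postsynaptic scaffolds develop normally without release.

That sentence assumes the adjacent synapses were releasing, and all I know is that they weren't green. Trace toxin can cleave VAMP2 without visible reporter. Dropping dim terminals won't help, because the troublesome ones look completely dark. My narrow interval might surround a diluted effect.

My priority is a repeat with sister cultures given toxin or reporter-only virus on the same day, both sparse. I'll compare green-contacted synapses across groups on GFP-free cells, analyzing coverslips blocked by preparation.

Can I rescue the old result? Only if few neighbors were silent, and the qualitative evidence from one system can't tell me that. I'll stain parallel coverslips for uncleaved VAMP2 and pick terminals by bassoon with VAMP2 hidden. The silent share is about (q − b)/(s − b), where q, s and b are the VAMP2-negative fractions of dark neighbors, green toxin terminals and terminals in toxin-free cultures.

Since we're discussing development, I'll verify the block by evoked FM loading before synaptogenesis too. I'll also compare overall activity between cultures. The null may hold, but today it is inconclusive.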